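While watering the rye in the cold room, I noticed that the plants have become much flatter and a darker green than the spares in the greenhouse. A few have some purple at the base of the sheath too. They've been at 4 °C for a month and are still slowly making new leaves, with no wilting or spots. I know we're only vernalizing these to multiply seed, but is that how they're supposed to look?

Yes, that's just how winter rye should look after a month at 4 °C. In the cold it makes shorter, thicker, darker leaves and spreads into a flat rosette. The purple is anthocyanin, which rye readily produces in cool conditions, and it's normal for some plants to show more than others. Slow new growth without wilting or spots means they're doing well.

Leave them for about seven to eight weeks in total, which is enough for most winter rye. If you don't know the material's requirement, an extra week or two does little harm, whereas stopping early can give late, uneven heading. Keep the lights as they are, and water only when the surface starts to dry, since soggy compost is the main risk in a cold room. They need very little feeding for now.

When they come out, give them a week or so at 12 to 15 °C if you can, then about 18 to 20 °C with 16-hour days, because sudden heat can undo some of the vernalization. Pot them on and start feeding at that point. They should turn upright within two or three weeks, with ears following roughly five to eight weeks after the move. The greenhouse spares, if they're winter types and have stayed warm, will mostly remain leafy, so they would need their own cold spell to serve as backups.

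Since you're after seed, remember that most rye is self-incompatible and wind-pollinated. Bring plants of each accession out together so they flower together, and bag or isolate them as a group before the anthers appear, shaking them gently each day during flowering. Single plants bagged alone will set very little unless they're self-fertile inbred lines.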